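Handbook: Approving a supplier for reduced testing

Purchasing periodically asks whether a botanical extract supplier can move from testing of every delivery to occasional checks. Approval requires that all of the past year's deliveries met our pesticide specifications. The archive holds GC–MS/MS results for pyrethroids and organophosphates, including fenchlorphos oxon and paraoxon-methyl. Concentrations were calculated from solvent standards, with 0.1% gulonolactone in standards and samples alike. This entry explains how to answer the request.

First establish whether the archived passes were real. Fenchlorphos oxon and paraoxon-methyl can show only about half their concentration under these conditions, although oxons usually have a reputation for reading high. Gulonolactone combined with herbal matrix may itself be responsible, so counting passes could reward a noncompliant supplier.

1. Flag readings of either compound above roughly half its limit, and hold any remaining stock, because these may be exceedances. Doubling is a provisional estimate resting on one matrix. Never apply it to other oxons or to results already compensated by matrix matching, standard addition or a labelled analogue.
2. Check the cleanup in the supplier's extract. Start with C18 followed by aminopropyl eluted with ethyl acetate, because PSA can give poor recovery and bare silica retains some polar metabolites.
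3. Prepare solvent standards (A), extracts spiked after cleanup (B) and samples spiked before extraction (C) at equivalent concentrations bracketing the limit. Run triplicates with and without gulonolactone to expose its contribution.
4. Subtract unspiked responses, then calculate the matrix effect, B/A − 1, preparation recovery, C/B, and apparent recovery, R = C/A. These locate the loss. Low B/A calls for different calibration or protectant, and low C/B calls for different preparation.
5. Require R of 70–120% and RSD of at most 20%, because a precise result with correct ion ratios can still be badly biased.
6. For failures, try omitting the protectant, matrix-matched calibration or standard addition, and confirm with an independent spike at the limit. Revalidate every analyte after any protectant change, since profenofos, cyhalothrin, deltamethrin and δ-HCH can benefit from it.
7. Requantify retained samples before answering Purchasing. Until then, failing analytes are not quantifiable, and measured/R is only an estimate. Approve reduced testing only when valid results support every pass.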